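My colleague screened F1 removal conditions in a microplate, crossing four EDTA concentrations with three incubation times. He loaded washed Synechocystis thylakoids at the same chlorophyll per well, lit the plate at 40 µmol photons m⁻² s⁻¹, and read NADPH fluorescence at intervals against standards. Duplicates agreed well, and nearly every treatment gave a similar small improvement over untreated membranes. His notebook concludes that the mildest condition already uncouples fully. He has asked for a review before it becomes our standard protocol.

The screen does not establish full uncoupling. Treatments that remove more F1 also remove more phycobilisomes, and at this irradiance the loss of those antennae hides much of the acceleration. They carry no chlorophyll, so equally loaded wells need not absorb equal light. Detecting NADPH by fluorescence changes none of this. He should repeat the comparison with antennae replaced, which should bring thorough stripping to about double the untreated rate.

He first needs a phycobilisome stock. Lysate in 0.8 M potassium phosphate (pH 7.0, 20 °C) receives 2% Triton X-100 for 30 minutes and is clarified. After 16 hours at 150,000 × g on 0.25–2 M sucrose steps, the blue material between 0.75 and 1.0 M is collected. Its phycocyanin content is (A615 − 0.474 × A652)/5.34 and its allophycocyanin content is (A652 − 0.208 × A615)/5.09, both in mg/mL.

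Alongside his mild conditions, which may yet prove adequate, he should include a thorough treatment. Membranes at 20 µg chlorophyll/mL spend one hour at 4 °C with 10 mM EDTA in 10 mM sodium phosphate (pH 7.5), 5% sucrose, 5% betaine and 5 mM ascorbate. Sonication on ice follows (six 30-second rounds, 50% duty), then two hour-long washes at 150,000 × g. From washing onward, 10 mM MgCl₂ replaces EDTA.

The essential change is that all membranes, untreated ones included, then receive phycobilisomes. He should start with about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll in each milliliter, allow 20 dark minutes at room temperature, and pellet to leave unbound antennae behind. The dose should rise until rates level out.

Wells should hold 5 µg chlorophyll/mL, 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺ at 30 °C, with dark controls and standards made in matching suspensions.

I would approve a condition approaching the uncoupled rate of reconstituted, unstripped membranes, tested with 2 mM ADP with and without 5 µM FCCP. Immunoblots should confirm that F1 has gone and phycobiliproteins have returned.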